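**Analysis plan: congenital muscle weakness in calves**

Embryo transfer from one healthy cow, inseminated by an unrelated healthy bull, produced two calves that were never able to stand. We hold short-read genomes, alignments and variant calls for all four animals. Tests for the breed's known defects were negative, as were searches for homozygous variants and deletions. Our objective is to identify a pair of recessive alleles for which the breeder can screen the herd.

We will draw up candidates from the calves alone, admitting any gene where both carry the same two or more rare heterozygous coding or splice-region changes. The bull's and cow's genotypes will serve afterward to establish phase and priority, with one allele from each ranked highest. They will not govern entry, because a single carrier miscalled as reference would erase the true pair. Where a change appears in both calves and neither parent, we will examine the parental alignments for overlooked alternate reads before any rejection, particularly near homopolymers. Poorly covered sites will remain listed as unresolved.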